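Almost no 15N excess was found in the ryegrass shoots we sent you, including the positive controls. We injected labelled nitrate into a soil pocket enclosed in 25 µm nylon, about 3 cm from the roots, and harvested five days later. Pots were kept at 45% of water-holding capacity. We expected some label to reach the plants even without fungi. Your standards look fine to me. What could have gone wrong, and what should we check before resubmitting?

Most likely the label never reached the roots. Nitrate moves in soil water, and at 45% of water-holding capacity both diffusion and mass flow are slow. Typical diffusion distances over five days would be a centimetre or so at best. Drying loam can also lose contact with mesh despite careful packing, leaving a partial air gap that slows movement further. That explains the positive controls too if they were labelled through the same pocket. If their roots had direct access to the label, suspect the dose first.

A weak or incorrect dose is the next possibility. Check the bottle's enrichment, the dilution and the volume injected. As a guide, 1 mg of excess 15N with 10% recovery in shoots containing 30 mg N gives about 0.33 atom% excess, which is unmissable, whereas a few micrograms could disappear into background variation. Less likely, microbes immobilised the nitrate, particularly if the pocket contained fresh residues. Denitrification and leaching are improbable in soil that dry, and good standards make an instrument fault unlikely, though it's worth checking sample IDs against the tray map.

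Before sending more shoots, send pocket soil, soil from between pocket and roots, and roots from a few pots, with unlabelled equivalents. Label remaining in the pocket indicates failed transport or immobilisation, which a KCl extract can separate by showing whether it's still nitrate. Label in the roots suggests that harvest was too early. No label anywhere points to the stock or injection, so include some stock dried onto unlabelled plant material, packed separately and with its expected enrichment marked.

For the repeat, pilot a few pots at 60 to 70% of capacity, injecting 1 to 2 mg N as 98 atom% nitrate at several points. Clip shoots at 5, 10 and 20 days, and include a control injected directly among the roots. If the dry treatment is essential, keep it and extend the labelling period, since little movement without fungi helps you detect hyphal transport. It could overstate the benefit in undivided soil, though, if the mesh is what holds the label back. Not every soil has this problem, so check by comparing label spread in unplanted, fungus-free soil dried to 45%, with and without mesh.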